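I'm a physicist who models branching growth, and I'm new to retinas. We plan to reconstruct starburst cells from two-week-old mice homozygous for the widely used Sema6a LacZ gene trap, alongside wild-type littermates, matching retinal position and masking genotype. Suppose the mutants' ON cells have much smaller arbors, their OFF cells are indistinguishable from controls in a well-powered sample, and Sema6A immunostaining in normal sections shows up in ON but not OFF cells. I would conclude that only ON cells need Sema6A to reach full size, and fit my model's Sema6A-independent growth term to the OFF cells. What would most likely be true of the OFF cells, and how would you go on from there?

The inference needs the OFF cells to be truly unchanged and the mutants to truly lack Sema6A. Littermates, matched positions, masking and good power take care of the first condition reasonably well. Two weeks is also late enough to see a substantial growth defect, as the ON result would demonstrate.

The second condition is less secure. A gene trap inserts a cassette that diverts splicing, while leaving the coding exons in the genome. Some transcripts can splice around it and produce normal protein. I do not know how much escapes in these retinal cells, and wide use of the line does not establish that none does. A strong ON phenotype only shows that Sema6A fell below what ON cells require. OFF cells might manage on the remainder.

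Does the staining rule that out? It supports lower expression in OFF cells, but antibodies have detection limits. Moreover, Sema6A is a membrane protein that signals between cells, and both starburst populations carry its receptor, PlexinA2. OFF cells could therefore depend on a little of their own Sema6A or on their neighbours' supply. A low requirement would fit both negative observations, so they are weaker confirmation together than they seem.

My expectation is that OFF cells also use Sema6A and would have smaller arbors if it were completely removed. I hold that only tentatively, but I am confident that these data cannot establish independence. Fitting the independent term to them could absorb Sema6A-driven growth into the baseline.

I would do the planned reconstructions, describing the OFF cells as unaffected by this allele, and then measure both populations in a germline deletion verified to eliminate the protein. Until those arbors are available to fit, I would leave the Sema6A-independent term free.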